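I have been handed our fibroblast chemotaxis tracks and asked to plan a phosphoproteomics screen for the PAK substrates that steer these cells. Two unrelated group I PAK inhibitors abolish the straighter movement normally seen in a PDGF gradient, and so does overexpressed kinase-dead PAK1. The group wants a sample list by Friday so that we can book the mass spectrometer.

Booking now could send me hunting substrates that steering doesn't need. All three treatments leave inactive PAK, which in fibroblasts appears to accumulate as a scaffold and overdrive PI3K. Labs disagree, and phospho-AKT falls in some cancer lines, so I'll first check our phospho-AKT and cortactin rings against vehicle. Then I'll track cells with vehicle, PAK inhibitor, 10 µM LY294002 and both, with and without PDGF gradients. Provided the response survives PI3K inhibition alone, its return under both drugs, with PAK still inhibited, would undercut the screen's premise.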